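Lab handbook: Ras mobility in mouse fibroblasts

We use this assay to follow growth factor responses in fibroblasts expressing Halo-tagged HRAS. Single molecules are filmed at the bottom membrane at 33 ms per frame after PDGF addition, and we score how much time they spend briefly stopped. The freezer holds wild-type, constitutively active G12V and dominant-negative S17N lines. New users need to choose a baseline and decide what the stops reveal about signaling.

S17N holds on tightly to its exchange factor. Because any slow partner can trap Ras, this inactive mutant may stop more than G12V does.

1. List each variant's activators and effectors, and track them under PDGF. In EGF-driven KRAS signaling, SOS1 can be trapped about twice as much as BRAF, so upstream binding may dominate.
2. Estimate trapping as Σ pᵢfᵢ, multiplying the time share of each free or bound state by its trapped fraction. This includes binding that an activity ranking misses.
3. Use serum-starved wild-type as the baseline, because S17N may read high.
4. Film below one molecule/µm² to avoid linking errors, before PDGF and at matched times afterward, since responses change within minutes.
5. Divide trapped time by tracked time, starting with tracks of at least ten frames and stops lasting at least five frames within a 50 nm radius. Check these settings against localization precision, since noise can hide stops.
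6. Measure GTP loading by pull-down before equating stops with signaling. The KRAS evidence is mixed across labs and may not transfer to HRAS in fibroblasts.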